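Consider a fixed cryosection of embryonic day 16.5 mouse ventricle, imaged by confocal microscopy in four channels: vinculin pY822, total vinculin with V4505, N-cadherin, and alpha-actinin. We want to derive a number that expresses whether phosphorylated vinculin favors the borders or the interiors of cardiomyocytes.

Each antibody reports only the molecules it can bind. Let A be adhesion vinculin detected by V4505, and P be the pY822 pool, mostly cytoplasmic puncta that V4505 misses, possibly for conformational reasons. After background subtraction, the "total" channel is T = aA and the phospho-channel is S = bP, where a and b are constants.

Because T omits P, selecting T-positive pixels discards genuine signal. Instead, define junctions with N-cadherin and myocyte interiors with alpha-actinin, and calculate R = mean S at junctions / mean S in cytoplasm. The constant b cancels, leaving P's junctional enrichment. Validate S through its disappearance in newborn Y822F hearts.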